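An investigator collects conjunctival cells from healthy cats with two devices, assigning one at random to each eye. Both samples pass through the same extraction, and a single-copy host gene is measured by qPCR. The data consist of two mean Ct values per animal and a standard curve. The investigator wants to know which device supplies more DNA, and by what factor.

Suppose an eye offers N cells. A device contacts a fraction c, detaches a fraction d of those, retains a fraction r and releases a fraction s during extraction. The template recovered, Q, is proportional to N × c × d × r × s.

Stiffness mainly raises d, so ranking devices by abrasiveness ignores three of their four factors. Indeed, a small, soft flocked swab can exceed a cervical brush about fivefold on this tissue, even under anaesthesia. Which factors are responsible remains untested, so measure their product.

With efficiency E, each cycle multiplies the template by 1 + E. The signal crosses a fixed threshold T when Q × (1 + E)^Ct = T. Equating this expression for the two samples gives:

Q(swab)/Q(brush) = (1 + E)^ΔCt, where ΔCt = Ct(brush) − Ct(swab).

N cancels on average between randomised eyes, provided neither is inflamed. Therefore, calculate ΔCt for every cat, check normality, apply a paired t-test and raise 1 + E to the mean. With perfect doubling, two cycles mean fourfold and three mean eightfold. This ratio concerns host DNA and does not measure pathogen detection.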